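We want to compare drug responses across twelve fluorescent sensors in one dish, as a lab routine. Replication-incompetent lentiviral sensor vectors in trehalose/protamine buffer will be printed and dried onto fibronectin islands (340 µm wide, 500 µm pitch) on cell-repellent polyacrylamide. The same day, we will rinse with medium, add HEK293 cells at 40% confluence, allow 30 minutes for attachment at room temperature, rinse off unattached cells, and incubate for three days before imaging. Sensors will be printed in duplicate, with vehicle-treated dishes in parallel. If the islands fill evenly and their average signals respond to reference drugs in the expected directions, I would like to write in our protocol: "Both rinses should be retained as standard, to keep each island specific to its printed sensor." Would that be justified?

The sentence claims that islands are specific and that each rinse helps make them so. I need to see whether the proposed observations support either part.

Even filling tells me that cells attach to fibronectin, but nothing about which vector they received. Expected drug responses are also weak evidence, because an island with a sizeable minority of the wrong sensor would still move in the right direction on average. Duplicates could share the same contamination, and vehicle dishes don't test sensor identity.

Is mixing physically plausible? Replication incompetence rules out spread from infected cells, and polyacrylamide should limit crawling. Neither stops printed virus from moving. Trehalose dissolves as soon as medium arrives, and the gaps are only 160 µm. At a few square micrometres per second, a free virion diffuses about that far in half an hour, and flow carries it much faster.

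The first rinse could therefore remove loose virus, as intended. It could also sweep virus onto neighbouring fibronectin, where protamine may help it stick, or simply strip useful vector. If bound virus stays put anyway, the rinse might do nothing for specificity.

The second rinse has a clearer purpose, since unattached cells could pick up virus and settle elsewhere. But after only 30 minutes at room temperature, it could also dislodge weakly attached, exposed cells. With both rinses in every dish, I can't tell benefit from harm or redundancy for either.

So the sentence would not be justified, and for now I would list the rinses only as steps used. Before making them standard, I would print a checkerboard of two distinguishable fluorescent vectors with some virus-free islands, and compare both rinses, each alone and neither. I would score wrong-colour cells individually on day three and keep each rinse for specificity only if it lowers that fraction.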